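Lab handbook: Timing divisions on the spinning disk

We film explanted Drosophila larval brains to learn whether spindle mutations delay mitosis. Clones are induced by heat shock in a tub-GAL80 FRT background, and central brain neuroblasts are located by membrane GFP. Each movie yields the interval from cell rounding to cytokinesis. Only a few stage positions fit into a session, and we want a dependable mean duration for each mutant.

Most people start by filming the brightest green neuroblasts. However, these cells can heritably turn off intact GAL80 without recombining, and the resulting heterozygotes pull the mean toward normal.

1. Put a GAL4-independent red marker distal to the FRT on the GAL80 arm, because only true clones will lose it. A second UAS reporter would light up in both kinds.
2. Keep GAL4 to one copy, since two raise background.
3. Take a red stack before each movie and call genotype without seeing the timings, so that the outcome cannot influence selection.
4. Count neuroblast clones per lobe, zeros included, in induced larvae (m) and unshocked siblings (b). Match age, food, and temperature, which can affect background. The ratio f ≈ b/m estimates the false share.
5. Average all marker-negative neuroblasts and report how many cells failed the check. A punctual division alone never warrants exclusion.
6. For old movies without red, show (observed − f × control)/(1 − f) beside the raw mean, bootstrapping over brains. Treat it as a sensitivity analysis, because it assumes normal heterozygotes and no effect of induction on background.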